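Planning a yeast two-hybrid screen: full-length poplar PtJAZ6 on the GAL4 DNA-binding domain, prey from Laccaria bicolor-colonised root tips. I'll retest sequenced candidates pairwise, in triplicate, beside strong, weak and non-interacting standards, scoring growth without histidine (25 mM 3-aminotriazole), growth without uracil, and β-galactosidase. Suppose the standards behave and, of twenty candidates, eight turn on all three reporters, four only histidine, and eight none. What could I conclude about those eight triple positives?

Your signal starts with the PtJAZ6 fusion sitting on the reporter promoters, so the first question is whether it could start transcription without a partner. The standards can't tell you, because they use other baits. Your eight negatives can, however: they carry the same bait with a prey plasmid and turn on nothing. Autoactivation strong enough to drive all three reporters should appear in essentially all twenty pairings, so it doesn't explain your triple positives.

Next, the prey has to bring its activation domain to those promoters. It could get there through PtJAZ6, or bypass it by binding the GAL4 DNA-binding domain or promoter DNA. Three reporters make a promoter-specific accident unlikely, although they share GAL4 sites. An occasional clone could behave this way, but it would be surprising for most of the eight to do so. Pairing each with the empty bait vector will identify any that do.

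Finally, transcription becomes growth or colour. Leaky HIS3 expression can support growth, but 25 mM 3-aminotriazole is evidently holding it down in your negatives, and such leakage wouldn't also produce uracil-independent growth and β-galactosidase. Retesting in fresh yeast also leaves behind any host mutations and extra library plasmids from the original colonies. What these stringent readouts tend to lose is weak binding, which may account for your four histidine-only clones.

You can conclude that the eight give reproducible, prey-dependent activation and are good candidate PtJAZ6 interactors in yeast, with bait autoactivation effectively excluded. Use the sequences to confirm the reading frames, collapse duplicates and assign each to poplar or Laccaria, since the library contains both. Take those that stay silent with empty bait vector on to co-immunoprecipitation or another plant assay, because the screen alone doesn't show that the proteins meet in colonised roots.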